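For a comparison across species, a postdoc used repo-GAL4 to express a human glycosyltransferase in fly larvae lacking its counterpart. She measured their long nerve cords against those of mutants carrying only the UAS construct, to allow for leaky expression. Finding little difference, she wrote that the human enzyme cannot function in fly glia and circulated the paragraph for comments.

Her control covers leak, but only the expressing larvae carry repo-GAL4, itself a lethal insertion in a glial differentiation gene. A single copy can make a mutant cord markedly longer, so a working enzyme could appear useless. This is not established for every mutant, and she should check hers by rearing driver-only mutants with the same driver chromosome and reporter. Their mean cord length minus that of the expressing larvae, with a confidence interval, is the measure of rescue. She should withhold her conclusion until she has it.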